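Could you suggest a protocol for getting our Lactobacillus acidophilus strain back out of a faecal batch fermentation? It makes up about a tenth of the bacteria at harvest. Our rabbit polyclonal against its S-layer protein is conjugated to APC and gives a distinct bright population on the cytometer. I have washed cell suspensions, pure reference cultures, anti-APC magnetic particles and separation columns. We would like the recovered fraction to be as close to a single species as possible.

The step that matters most is a short trypsin digestion between bead binding and the column. Other species can adhere to your strain, apparently through surface proteins, so even a specific antibody brings them along. Column washes leave them attached, and a strainer or second column is unlikely to help. Trypsin can free them while the target stays fluorescent and magnetic.

1. Stain with your APC antibody for 15 minutes at room temperature, then wash, spinning at 13,000 × g for 5 minutes.
2. Take up the pellet in 100 µL PBS with 2 mM EDTA and 3% heat-inactivated fetal bovine serum. Add 10 µL anti-APC particles and leave for 15 minutes at 4 °C.
3. Wash in magnetic separation buffer with the same spin. Draw off all the supernatant, since leftover serum inhibits trypsin.
4. Suspend the cells in about 500 µL of 0.25% trypsin-EDTA and hold at 37 °C for 15 minutes.
5. Apply them to a conditioned column in the magnet. Save the flow-through and rinse three times with separation buffer.
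6. Remove the column from the magnet and elute your cells in 500 µL buffer.

On the first run, divide the labelled sample and leave half undigested. Examine both eluates and both flow-throughs by cytometry, setting gates with your pure cultures because polyclonals can dimly stain other species. Confirm surface staining under the microscope. You want fewer non-fluorescent events in the digested eluate with similar target recovery. If recovery suffers, digest for less time.

Plate and sequence the eluate as well, because the cytometer scores a target cell and its attached neighbours as one positive event. Support for this treatment is limited to one strain and antibody, and it is untested for rare targets, so repeat these checks if your strain becomes scarce.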